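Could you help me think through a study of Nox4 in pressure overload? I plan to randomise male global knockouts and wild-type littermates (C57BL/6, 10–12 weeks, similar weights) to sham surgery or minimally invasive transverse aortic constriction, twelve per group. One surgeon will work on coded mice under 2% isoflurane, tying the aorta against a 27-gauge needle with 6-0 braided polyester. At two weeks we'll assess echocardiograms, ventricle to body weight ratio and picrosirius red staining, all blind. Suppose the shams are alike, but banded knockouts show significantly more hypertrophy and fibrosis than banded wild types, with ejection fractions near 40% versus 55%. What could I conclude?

Let's follow one mouse through. It goes under isoflurane, the ligature closes around its aorta and the needle, and the needle comes out. From then on, its left ventricle ejects through a narrow opening with every beat. The anaesthetic clears quickly and surgical inflammation subsides over days, both shared with the shams, while the load is still there when we measure at two weeks.

Could a knockout heart be feeling a tighter band? Hand-tied knots vary, and tighter ones do produce more hypertrophy, fibrosis and dysfunction. But to explain ejection fractions of 40% versus 55%, we would need appreciably tighter bands concentrated in one group of twelve. The needle sets the opening, the mice are littermates of similar size, and the single surgeon doesn't know their genotypes. Knot variation should therefore add scatter, which the significance test already allows for, with little reason for bias. Doppler velocity across the band in the first few days would document this, whereas a late gradient can read low simply because a weak ventricle generates less flow.

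Next, our mouse goes on the imaging platform, where anaesthesia or cooling can depress contraction within minutes. Could knockouts just be more sensitive to that? The matching shams argue against it, and a few minutes on the platform cannot add ventricular mass or lay down collagen. The structural findings independently support the echocardiograms.

We can therefore conclude that lacking Nox4 worsens hypertrophy, fibrosis and systolic dysfunction after two weeks of pressure overload in these male mice, without an evident baseline effect on those measures. In other words, endogenous Nox4 is protective overall in this model. Because the deletion is global and lifelong, identifying the responsible cell type would take a conditional knockout, but the conclusion stands without it.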